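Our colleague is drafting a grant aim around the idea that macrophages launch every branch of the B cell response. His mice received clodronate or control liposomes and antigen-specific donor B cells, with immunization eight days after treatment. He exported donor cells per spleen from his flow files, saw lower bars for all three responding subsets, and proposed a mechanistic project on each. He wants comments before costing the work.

Each bar arises from two multiplied quantities: how many B cells the spleen holds, and what fraction belongs to that subset. Clodronate can sharply lower the first despite an eight-day delay, so his three projects could all be chasing one general loss.

He should divide every donor subset by that animal's total B cells, describe pool shrinkage separately, and build the aim around deficits that persist. Because findings are few and vary across laboratories, he should first confirm that his pool shrank and that donor frequencies match between treatments in unimmunized recipients.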